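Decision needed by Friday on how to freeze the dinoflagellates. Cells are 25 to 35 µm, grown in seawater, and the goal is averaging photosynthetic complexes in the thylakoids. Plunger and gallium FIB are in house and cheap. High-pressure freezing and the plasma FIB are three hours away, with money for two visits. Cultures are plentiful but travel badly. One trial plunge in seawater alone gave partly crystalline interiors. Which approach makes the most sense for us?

I'd use high-pressure freezing and the plasma FIB. Cells this size rarely vitrify throughout when plunged without cryoprotectant, as your trial suggests.

- Send cultures a week or two early to recover or grow there, and check swimming before freezing.
- On visit one, concentrate gently and freeze plenty of waffle grids, with a spacer if needed to avoid crushing cells. Compare seawater alone with 10 and 20% dextran.
- Between visits, mill a few on your gallium FIB, allowing about a day per grid, and check the ice by TEM.
- Spend visit two plasma milling the best batch, or refreezing if necessary.

Plunging is better only if cultures won't recover there or peripheral chloroplasts prove vitreous. Check those in your trial, then try brief exposure to 5% glycerol, watching for osmotic changes in the thylakoids. If that vitrifies them, step down to the lowest concentration that still does so reliably, since excess cryoprotectant costs contrast for averaging.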